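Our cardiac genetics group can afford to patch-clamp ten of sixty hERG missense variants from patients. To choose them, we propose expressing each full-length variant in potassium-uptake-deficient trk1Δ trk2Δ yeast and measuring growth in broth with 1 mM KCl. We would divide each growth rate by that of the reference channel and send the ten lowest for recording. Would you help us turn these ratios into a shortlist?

Postpone the ranking until you have a potassium concentration at which the reference channel demonstrably works. hERG rescues at 5 and 10 mM KCl but not below 2 mM, so your ratios would divide noise by noise. The evidence is from one strain and varies between labs, so check yours.

Grow washed reference and empty-vector cells in replicate across 0 to 100 mM KCl in your medium. Select the widest reproducible gap in rate with vector still flat. Require no rescue there from a nonconducting mutant that matches the reference in expression and surface delivery.

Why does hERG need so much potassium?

That is unsettled. The knockout's strongly negative membrane potential could be responsible, or too little channel may reach the surface. You can choose the concentration without knowing.

Next, test alleles of known function, since rescue does not guarantee that patient variants can be told apart. If they sort correctly, rank your sixty against all three controls. If the controls or known alleles fail to separate, check expression and build the shortlist with another functional assay.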